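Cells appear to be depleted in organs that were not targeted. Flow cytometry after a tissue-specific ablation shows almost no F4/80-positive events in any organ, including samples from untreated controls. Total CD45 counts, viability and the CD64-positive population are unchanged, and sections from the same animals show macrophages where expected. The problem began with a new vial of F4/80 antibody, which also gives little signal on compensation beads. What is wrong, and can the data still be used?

The new F4/80 vial has almost certainly failed, and the apparent depletion is a staining artefact. Untreated controls are affected, CD64 and histology show that the macrophages remain, and weak bead staining points to the reagent.

Check the label for a changed fluorochrome, clone or concentration, then compare it with a working vial on beads and untreated peritoneal cells, using identical settings. Make sure the beads capture rat antibodies. If only the new vial is dim, request a replacement and titrate it. If both are dim, test another antibody in that channel and check the laser, filter and detector settings.

Much of the data should be usable. Regate without F4/80, using live CD45-positive singlets and CD64, plus MerTK if included. Ly6C and CD11b can help separate monocytes. Apply the same gates to every group, and check agreement with your usual strategy on an earlier good run. Redo the compensation too, because a dim single-stain control can distort other channels.

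Discard the F4/80 measurements and report the changed gating. If you sorted or saved only F4/80-gated events, those samples need repeating.

Finally, look separately at the targeted organ. If its CD64-positive counts per gram and histology are also unchanged, you have no evidence yet that the ablation worked.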